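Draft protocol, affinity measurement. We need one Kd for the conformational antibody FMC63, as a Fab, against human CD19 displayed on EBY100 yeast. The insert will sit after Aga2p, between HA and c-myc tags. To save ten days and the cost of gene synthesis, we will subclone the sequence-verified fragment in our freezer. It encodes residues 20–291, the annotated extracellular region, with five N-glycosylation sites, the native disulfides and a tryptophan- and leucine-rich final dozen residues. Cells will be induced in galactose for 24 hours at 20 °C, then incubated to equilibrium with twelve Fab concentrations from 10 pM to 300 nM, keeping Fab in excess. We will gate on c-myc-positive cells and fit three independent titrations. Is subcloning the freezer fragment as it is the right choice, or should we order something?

We need the Fab to meet properly folded CD19, so let's ask what could prevent that or distort the fit. Ligand depletion matters at 10 pM, but we are keeping Fab in excess, and a monovalent Fab avoids avidity. The range comfortably brackets a typical nanomolar affinity. Yeast will put bulky mannose chains on the five glycosylation sites, but FMC63 recognises a protein surface, and removing the sites could itself harm folding. None of this justifies a new gene.

The hydrophobic final dozen residues are more suspicious, since they normally lie against the membrane and could promote aggregation in a fusion. We could remove them by PCR, though, so the real question is whether the remaining domain will fold. Sequence verification cannot tell us that. The wild-type CD19 ectodomain has an unusual, intertwined, disulfide-bonded fold and is difficult to produce correctly even in mammalian cells. Induction at 20 °C helps, but neither that nor trimming the tail repairs an unstable core.

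Would our gate protect us? The c-myc tag shows that full-length protein reached the surface, and yeast can export misfolded protein with its tags intact. If a reasonable fraction folds, we merely lose amplitude and can still fit a Kd. If almost none does, we get bright c-myc staining and three flat titrations. That is a substantial risk with this protein and a conformational antibody, and discovering it after cloning and induction would cost more than the ten days saved.

Stabilising substitutions address that risk, at the price of measuring a variant, which we must state with the Kd. I am fairly confident this is the better trade, although failure of the freezer fragment is not certain.

Let's order a yeast codon-optimised, stability-engineered CD19 ectodomain that retains the FMC63 epitope, ending near residue 278. Before the full titrations, we'll stain it once with 300 nM Fab beside an irrelevant displayed protein to confirm specific binding.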